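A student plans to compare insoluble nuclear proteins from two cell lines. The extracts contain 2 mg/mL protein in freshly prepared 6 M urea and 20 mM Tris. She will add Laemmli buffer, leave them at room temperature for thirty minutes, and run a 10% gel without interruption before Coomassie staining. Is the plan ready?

Carbamylation is the obvious worry, but the urea is fresh and is never heated.

The plan also carries a concentrated denaturant into a detergent-based separation. Trouble arises when such an additive forms an insoluble salt with the detergent or adds enough ions to disturb stacking. Guanidinium chloride does both, which is why extracts containing it are matched at about 3 M and their wells flushed, with a buffer change, once precipitate has formed and the dye has entered the gel.

These extracts contain urea instead. It is uncharged and does not precipitate dodecyl sulfate, so there is no deposit to remove or heavy salt load to equalize. The plan is ready. She should load equal amounts of protein, run straight through and stain as usual.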